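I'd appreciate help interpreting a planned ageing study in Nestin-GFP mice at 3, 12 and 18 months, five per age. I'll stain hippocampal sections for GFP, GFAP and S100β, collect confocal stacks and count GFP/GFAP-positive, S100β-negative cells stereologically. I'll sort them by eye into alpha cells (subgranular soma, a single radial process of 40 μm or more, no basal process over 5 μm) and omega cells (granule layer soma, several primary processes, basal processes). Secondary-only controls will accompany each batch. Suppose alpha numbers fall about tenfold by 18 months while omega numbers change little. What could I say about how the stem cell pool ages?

Sorting by eye could bias the counts, particularly for intermediate shapes. However, the classes differ in soma position, process number and explicit length thresholds. Producing a tenfold fall would require about nine in ten old alpha cells to be missed or reassigned, and reassignment on that scale should swell the omega count. Borderline judgements could alter the exact ratio, but are unlikely to create the pattern.

Fixation, sectioning and mounting also act on the shapes being scored. The blade truncates processes, and shrinkage can bring a radial process below 40 μm or hide a branch. These effects should be broadly shared across ages, so with thick sections, guard zones and matched processing they are far too small to explain a tenfold difference.

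The labels deserve similar thought. GFP reports nestin regulatory activity and can appear in reactive astrocytes, while detergent and antibodies may leave the centre of a section weakly stained for S100β. Old tissue also contains fluorescent lipofuscin. These could inflate the omega count, but lipofuscin is granular and appears in the secondary-only controls, and neighbouring S100β-positive astrocytes show whether staining reaches the counting depth. Requiring GFP and GFAP in a cell with the right shape makes wholesale misidentification unlikely.

The result would support the conclusion that the marker-defined stem cell pool both shrinks and changes composition with age. Radial alpha cells are strongly depleted, while omega cells hold their numbers and so make up a growing share. For illustration, 10,000 alpha and 1,000 omega cells becoming 1,000 of each would raise the omega share from 9% to 50% without any expansion. The counts would not show whether the same omega cells persist or are replenished from alpha cells, nor whether they are more quiescent or still neurogenic. Those claims would need lineage tracing and a proliferation label.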